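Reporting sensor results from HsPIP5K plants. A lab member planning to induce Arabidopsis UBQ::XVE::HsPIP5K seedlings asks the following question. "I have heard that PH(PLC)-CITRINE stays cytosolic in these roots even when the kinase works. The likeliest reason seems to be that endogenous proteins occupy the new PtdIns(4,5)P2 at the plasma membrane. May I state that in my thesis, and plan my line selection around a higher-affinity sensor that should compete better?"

1. Report the effect firmly. Roots retain cytosolic PH(PLC)-CITRINE after 48 hours on 0.5 µM estradiol, while seedling lipids swing massively from PtdInsP to PtdInsP2.
2. Do not state competition as the cause. You may propose it, but fast turnover could also explain the result, or the extra lipid could lie mostly outside the imaged membranes.
3. Leave the plasma membrane out of your conclusion unless you have separate evidence, such as measurements on root plasma membrane fractions. Seedling extracts cannot locate the product.
4. Do not make selection depend on a tighter-binding sensor, because its ability to escape the problem is unproven. For qualitative support, use the loss of PH(FAPP1)-CITRINE from the plasma membrane.
5. Measure the lipids, since this works whichever explanation is right. Label three replicates of three six-day-old seedlings per treatment, induced and mock, with 10 µCi of ³²P-orthophosphate each for about 20 hours. Extract, separate by thin-layer chromatography, and quantify PtdInsP and PtdInsP2 by phosphorimaging. Select the lines with the largest shifts.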